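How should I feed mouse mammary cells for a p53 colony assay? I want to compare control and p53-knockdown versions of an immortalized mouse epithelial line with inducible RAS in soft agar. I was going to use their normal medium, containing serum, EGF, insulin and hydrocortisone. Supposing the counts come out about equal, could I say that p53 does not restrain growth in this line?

That alone would not justify it. In engineered human mammary epithelial cells, continuous EGF, insulin and hydrocortisone allow abundant colonies despite intact p53, so knockdown adds little. Delaying the three separates the lines, though it is not proven better in parallel, and mouse cells need their own check.

Wash one batch of each line and plate triplicates on the same day under two schedules: supplements throughout, or all three added only after three days. Keep 10% serum in the cell layer and induce RAS at plating in both. Run that comparison before dismissing p53.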